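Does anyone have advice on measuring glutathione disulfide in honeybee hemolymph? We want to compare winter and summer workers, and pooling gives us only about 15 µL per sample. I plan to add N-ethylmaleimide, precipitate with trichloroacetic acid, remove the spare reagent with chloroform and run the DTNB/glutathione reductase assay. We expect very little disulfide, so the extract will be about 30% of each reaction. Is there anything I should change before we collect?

Replace the chloroform with 1-octanol. With that much extract, expect chloroform to cost over half your rate, probably because dissolved solvent inhibits the reductase. Dichloromethane costs about half, and ethyl acetate far more. Matched standards correct the bias but cannot recover sensitivity. Octanol barely enters water and preserves about 95%.

Shake the supernatant with five volumes for two minutes, spin, and discard the upper layer. Extract three times altogether, then neutralize and assay without evaporating. Process standards identically. The evidence comes from blood work, so check precision and spike recovery in hemolymph.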